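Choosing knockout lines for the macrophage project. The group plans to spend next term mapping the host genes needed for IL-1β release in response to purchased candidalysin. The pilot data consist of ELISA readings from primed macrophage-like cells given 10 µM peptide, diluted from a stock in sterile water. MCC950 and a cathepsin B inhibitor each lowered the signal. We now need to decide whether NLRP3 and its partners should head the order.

The pilot used a hydrophobic peptide reconstituted in water, where it can remain largely as microparticles. These understate its activity and can activate NLRP3 when engulfed, so the knockouts might only map a particle response.

1. Dissolve fresh powder in neat DMSO, using 302 µL per mg of net peptide for 1 mM. Adding DMSO to the aqueous stock will not reliably clear it.
2. Test 0.1–10 µM for three hours at a matched, tolerated 1% DMSO, measuring IL-1β and LDH. Choose a rising dose, probably 1 µM or below, because cytotoxicity may depress release higher up.
3. Examine both preparations at 200× beside vehicle and a soluble peptide, since mixing does not guarantee dissolution.
4. Retest both after one hour with 2 µM MCC950, including nigericin as a positive control. Cathepsin B inhibition can lower either response, so it cannot separate them.
5. Prioritise NLRP3 if dependence persists without microparticles. Dependence confined to the particulate preparation suggests an artefact.

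The evidence is narrow and other labs' findings are mixed, so complete this comparison in our cells before ordering.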